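A protein that survives a degradation assay looks inherently stable. Yet the cell lysate used to make it may already have added phosphates, hastening its conversion to a protected form. The degradable fraction then reads too low.

Similarly, extra PCR bands look like new splice variants, but can be hybrids of long and short strands paired during amplification. No covalent change is involved, but again the procedure has supplied forms that get attributed to the sample.

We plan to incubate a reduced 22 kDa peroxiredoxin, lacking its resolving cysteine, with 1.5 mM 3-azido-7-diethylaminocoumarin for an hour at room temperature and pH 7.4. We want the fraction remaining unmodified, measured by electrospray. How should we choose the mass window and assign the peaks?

Here too, the sample spends time in an active mixture that can generate unlisted forms. The azide takes the lysate's role, and the exposed thiol is what it alters. Counting only familiar masses would miss the products and overstate the surviving fraction.

The actual shifts must be learned. Even without copper or alkyne, millimolar azidocoumarin can modify this thiol within an hour. List the parent, a sulfenamide at +230.27 Da (azide minus N₂), and sulfur loss at −32.06 Da. Extend the window to cover all three, and include them all in the total signal. Check that vehicle-only and thiol-blocked samples lack both new peaks, and do not assume that the parent dominates.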